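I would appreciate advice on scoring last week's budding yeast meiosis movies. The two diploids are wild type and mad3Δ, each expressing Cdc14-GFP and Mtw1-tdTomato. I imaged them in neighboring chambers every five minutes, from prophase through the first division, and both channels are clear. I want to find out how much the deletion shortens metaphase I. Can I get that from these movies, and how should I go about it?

Most people would take Cdc14 release from the nucleolus as the start of anaphase I, and that is the right choice here. The marker becomes misleading in mad1Δ and mad2Δ, where release often comes before kinetochore splitting and bulk Rec8 loss is needed instead. Your mutant is mad3Δ, which keeps the normal sequence, as wild type does. Your existing movies will serve.

1. Follow each cell from prophase, when the Mtw1 signal is dispersed. Record the frame in which the kinetochores come back together as t0, or prophase exit.
2. Record the frame in which that single cluster becomes two as t1. This is entry into metaphase I.
3. Record the first clear release of nucleolar Cdc14 as t2. Settle on a criterion using a few cells of each genotype, confirm that it accompanies poleward separation, and use it unchanged for both chambers.
4. Calculate t2 − t1 for every cell. This is the metaphase duration you want. Plot the individual values, which also shows that release follows splitting as expected.
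5. Subtract the mutant's median duration from the wild-type median to estimate the shortening. Give its uncertainty and the number of cells, and state that frames were five minutes apart. Repeat with independent cultures to learn how much the difference varies between days.
6. Report t1 − t0 and the total, t2 − t0, as well, so readers can see where in the division any difference lies.

You should expect a shorter metaphase in the mutant, and you can read an earlier release relative to splitting as an earlier anaphase. When you write it up, bear in mind that mad3Δ also has a defect in chromosome association with the spindle. That matters if you go on to discuss attachment or segregation, but it gives you no reason to change your anaphase marker.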